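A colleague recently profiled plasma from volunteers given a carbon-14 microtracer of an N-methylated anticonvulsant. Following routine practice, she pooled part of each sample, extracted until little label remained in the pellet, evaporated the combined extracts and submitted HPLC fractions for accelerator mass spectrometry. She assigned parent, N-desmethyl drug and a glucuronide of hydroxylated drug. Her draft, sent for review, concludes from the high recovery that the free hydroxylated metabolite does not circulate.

Her work supports only "not detected in processed extracts." An N-hydroxymethyl metabolite could have lost formaldehyde during preparation and joined the desmethyl peak without reducing recovery. The glucuronide adds a reason to look, although its precursor need not reach the blood.

The essential revision is to examine plasma that has escaped the long workup. She should thaw unused aliquots from the same time points, perform one cold protein precipitation without evaporation, and analyze them immediately by high-resolution LC-MS next to her original extract. The search should cover all known metabolites, particularly parent plus 15.995 Da and minus 14.016 Da, with identities checked by retention and fragmentation. She should then compare signals relative to parent.

If the hydroxylated compound appears only in the fresh preparation, it belongs in the report as circulating but unquantified, and her desmethyl value may cover two metabolites. Evidence for this artifact is limited to one drug, so she should test the conversion by processing spiked blank plasma both ways.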